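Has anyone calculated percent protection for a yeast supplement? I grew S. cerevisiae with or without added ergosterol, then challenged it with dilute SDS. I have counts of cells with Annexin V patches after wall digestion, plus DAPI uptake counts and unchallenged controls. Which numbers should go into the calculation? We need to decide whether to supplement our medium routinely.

Neither set works yet. Healthy bud scars bind Annexin V, while quick resealing seems to hide most wounds from DAPI unless you chelate calcium with 20 mM EGTA, which is only a qualitative check.

Repeat with a Calcofluor white co-stain. Ignore patches on chitin rings (scars), and count those elsewhere, including on chitin spots (wounds). For each medium, let D be the percentage of cells with qualifying patches after SDS minus that in its control. Protection is 100 × (1 − D with ergosterol / D without). The scar evidence is thin, so check where your control patches lie.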